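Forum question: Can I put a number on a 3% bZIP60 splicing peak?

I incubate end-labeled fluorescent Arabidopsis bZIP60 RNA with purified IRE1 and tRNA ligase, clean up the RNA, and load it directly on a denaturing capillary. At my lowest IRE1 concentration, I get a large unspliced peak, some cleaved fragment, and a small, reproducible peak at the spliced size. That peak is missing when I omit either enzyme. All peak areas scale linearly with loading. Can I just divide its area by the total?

Best answer: Writing this peak off as the known bZIP60 artifact would throw away real activity, and subtracting a genomic DNA background would understate it.

That concern belongs to RT-PCR with flanking primers. Amplifying across the splice site can generate a little spliced-size product from entirely unspliced template, probably because of the double hairpin. In that assay, you amplify genomic DNA alongside the samples and subtract its signal before claiming weak splicing.

You load the labeled RNA itself. Nothing is copied between the splicing reaction and the detector, so a PCR artifact cannot arise. Your reactions lacking an enzyme are suitable blanks because they contain the full amount of unspliced substrate, and they show that the peak needs both cleavage and ligation.

Go ahead as planned. Each detected molecule carries one label, so peak areas reflect molar amounts. Calculate percent spliced as 100 × S / (S + U + C), where S, U and C are the spliced, unspliced and cleaved areas. Your loading series already excludes saturation, so report the mean and spread of independent reactions.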